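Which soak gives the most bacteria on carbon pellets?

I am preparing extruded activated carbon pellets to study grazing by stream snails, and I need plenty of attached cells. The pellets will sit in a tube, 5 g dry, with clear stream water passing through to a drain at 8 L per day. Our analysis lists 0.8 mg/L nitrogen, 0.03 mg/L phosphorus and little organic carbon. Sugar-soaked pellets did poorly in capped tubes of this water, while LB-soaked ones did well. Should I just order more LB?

Best answer: I would try sucrose first. Your capped tubes probably ran out of minerals, which LB supplies and sugar does not. Running water keeps restocking them, and strongly adsorbed sucrose can then support several times as many attached cells as LB.

What counts is the total delivered, which is concentration × flow × time ÷ dry mass. In eight days you provide 12.8 L per gram, containing about 10 mg nitrogen and 0.38 mg phosphorus. A loading of 10 mg sugar carbon per gram needs only around 1.2 mg and 0.26 mg respectively.

Give each gram 24 hours of shaking at room temperature in 50 mL of sterile 0.48 g/L sucrose. Check that dissolved organic carbon falls, because your pellets may adsorb differently from granules. Give them a quick rinse, start the stream water, and take them out near day eight, before the biomass declines.

This ranking is not established for pellets in stream water. Include LB-soaked and untreated pellets in separate flowing tubes, sonicate all of them identically, and compare flow cytometry counts per dry gram.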